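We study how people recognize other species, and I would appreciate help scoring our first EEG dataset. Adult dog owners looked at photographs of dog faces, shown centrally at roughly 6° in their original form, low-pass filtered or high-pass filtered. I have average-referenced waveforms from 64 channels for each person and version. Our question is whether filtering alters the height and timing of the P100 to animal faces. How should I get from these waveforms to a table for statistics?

Before extracting any numbers, look at the polarity of each photograph version separately. Draw its grand average at Oz, O1, O2, PO7 and PO8, and map the scalp at about 100 ms. Plan on scoring every version at PO7 and PO8, and admit a site only if all three show a positive-going peak there. The size of the filtering effect should play no part in that choice.

This matters because small, central high-pass human faces can evoke a negative peak at O1 and O2 as well as Oz, probably through an overlapping response to fine detail. A standard posterior cluster then mixes opposite signs for just one version, which should shrink its P100 and distort its timing. An average of all versions can still look normal, because the other two outweigh it. Findings differ among labs and may not extend to dog faces, so treat these plots as your test.

Next, fix a common window. Try 60 to 140 ms, moving the end later if necessary to leave a margin around every version's peak. The high-pass response may lead or lag the others and may be weaker or stronger, as labs have not agreed on either ordering.

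Within that window, find the highest local maximum for each owner, version and electrode. Enter its voltage and time in your table.

Then review those entries against the traces. A clear positive peak counts, early or late, provided it comes before the N170, which is the negative peak at P7 and P8 between 130 and 200 ms. Mark any absent peak and see whether the deflection is inverted. Should values pile up at the window's limit, enlarge it and rescore all versions.

Finally, run repeated-measures analyses of amplitude and latency with spatial frequency and hemisphere as factors. Describe latency effects as differences in peak timing, since leftover overlap at lateral sites could shift a peak without any change in processing speed.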